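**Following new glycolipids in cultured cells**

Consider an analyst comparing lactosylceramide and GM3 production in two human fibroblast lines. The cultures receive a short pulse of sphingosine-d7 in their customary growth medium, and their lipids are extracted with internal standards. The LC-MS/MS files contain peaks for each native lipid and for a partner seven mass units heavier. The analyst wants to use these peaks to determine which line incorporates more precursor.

The label here sits in the sphingoid base, and each lipid contains only one. With ¹³C₆-galactose, epimerization labels both hexoses, making M+12 dominant, and glucose is kept at 25 mM because limited evidence suggests that restriction weakens labeling. Labeled sphingosine bypasses those sugar pools, so there is no doubly labeled product to seek.

Proceed normally. Add 7.04 to each singly charged precursor, use fragments adjusted for any retained label, and quantify against the internal standard. Normalize to protein, then compare the lines in the same medium at matched times.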